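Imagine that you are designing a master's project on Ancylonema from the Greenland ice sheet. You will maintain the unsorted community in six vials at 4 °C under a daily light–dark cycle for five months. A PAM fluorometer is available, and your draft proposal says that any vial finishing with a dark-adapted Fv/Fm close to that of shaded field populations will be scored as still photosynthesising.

**Question 1. Would a final Fv/Fm of 0.5 justify that score?**

It would not. In mixed communities of these algae, five months at 4 °C leaves the ratio at about 0.5 while photosystem II electron transport cannot be detected. This happens even when many cells have collapsed or lost their pigment. Fv/Fm expresses what photosystem II could potentially do and does not test sustained flow. Active shaded populations are reported to give a similar value, but that comparison is tentative and provides no pass mark. By itself, the reading supports only the statement that variable fluorescence is still present.

**Question 2. What should the proposal specify instead?**

It should require a rapid light curve with each Fv/Fm reading, on the same material, from day zero onwards. Allow at least 5 minutes in the dark. Then raise the irradiance, E, from 0 to 3,480 µmol photons m⁻² s⁻¹ in a sequence of nine levels lasting 20 seconds apiece. At each level, note the fluorescence F and its flash-saturated value Fm′, and calculate:

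rETR = 0.5 × E × (Fm′ − F)/Fm′

For practice, suppose E is 200, Fm′ is 500 and F is 400. Then rETR is 0.5 × 200 × 0.2 = 20. Follow each vial by comparing the curve's maximum, rETRmax, with its own starting figure.

**Question 3. How should you handle a vial whose curve is flat?**

Find out whether the instrument could have seen transport. Measure a filtered blank, and dilute active algae to the vial's raw fluorescence as a positive control. Begin troubleshooting by concentrating the cells and using gentler steps. Continued flatness does not establish death or dormancy, and either description must wait for a recovery test under favourable conditions. If transport remains undetectable, record that finding, leave the vial out of any activity ranking based on Fv/Fm, and do not score it as photosynthesising.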